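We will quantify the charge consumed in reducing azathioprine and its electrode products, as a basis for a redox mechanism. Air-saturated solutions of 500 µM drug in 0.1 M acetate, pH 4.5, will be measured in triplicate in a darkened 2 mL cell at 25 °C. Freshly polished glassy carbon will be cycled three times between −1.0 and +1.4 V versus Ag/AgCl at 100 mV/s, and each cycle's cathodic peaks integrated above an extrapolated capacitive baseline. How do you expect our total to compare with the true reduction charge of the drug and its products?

Integrating above a capacitive baseline works for a solution in which the analyte is the only thing being reduced, which normally means a deaerated one. Yours contains roughly 250 µM oxygen. On glassy carbon at pH 4.5, oxygen gives a broad reduction wave at roughly −0.4 to −0.9 V, overlapping the reduction of azathioprine's nitro group. That current is faradaic, so your baseline will not remove it.

The contribution is substantial. Diffusion-controlled charge scales approximately with electron number, concentration and the square root of the diffusion coefficient. The drug takes about four electrons to reach the hydroxylamine. Oxygen takes at least two, is half as concentrated and diffuses roughly four times faster, so it could contribute about half as much charge as the main drug wave. It also diffuses back between sweeps and can intercept nitro radical intermediates, so later cycles will be affected too.

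An extrapolated baseline can discard some real charge in diffusion tails and small product peaks. However, it would have to lose roughly a third of the combined signal to cancel the oxygen contribution, and I would not expect that with reasonable integration limits.

I expect your total to overestimate the true reduction charge of the drug and its products, roughly by several tens of percent, which could suggest extra electrons or a spurious reduction step. Purge with argon or nitrogen for about ten minutes, keep the cell blanketed, and subtract a deaerated buffer blank cycled identically. That blank will also account for reduction of carbon surface groups formed at +1.4 V.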